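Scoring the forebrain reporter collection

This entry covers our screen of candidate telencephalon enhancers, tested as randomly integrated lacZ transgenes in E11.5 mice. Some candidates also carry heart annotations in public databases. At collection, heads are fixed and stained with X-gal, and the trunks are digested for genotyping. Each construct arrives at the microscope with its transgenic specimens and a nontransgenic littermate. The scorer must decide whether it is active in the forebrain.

The standard approach is whole-mount scoring, whose weakness is that it can miss liver staining, probably because the liver is naturally coloured and lies under the heart. Liver negatives therefore need sections, embedded without xylene to preserve the stain, particularly for heart-positive or liver-accessible enhancers. Our specimens are heads and contain neither organ, so score them whole as usual.

1. Photograph each head from the front, side and top, because several views help separate brain staining from surface staining.

2. Compare it with the nontransgenic littermate, so that background is not counted as activity.

3. Call the forebrain positive when three independent transgenic specimens share a pattern, because a random insertion site can create expression of its own.

4. Do not order sections merely because a candidate has a heart annotation. That is a reason to examine the liver, and it has no bearing on a forebrain call.

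5. Record positive/scorable counts and "whole mount, head only". Enter trunk organs as "not examined", so that nobody mistakes them for negatives.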